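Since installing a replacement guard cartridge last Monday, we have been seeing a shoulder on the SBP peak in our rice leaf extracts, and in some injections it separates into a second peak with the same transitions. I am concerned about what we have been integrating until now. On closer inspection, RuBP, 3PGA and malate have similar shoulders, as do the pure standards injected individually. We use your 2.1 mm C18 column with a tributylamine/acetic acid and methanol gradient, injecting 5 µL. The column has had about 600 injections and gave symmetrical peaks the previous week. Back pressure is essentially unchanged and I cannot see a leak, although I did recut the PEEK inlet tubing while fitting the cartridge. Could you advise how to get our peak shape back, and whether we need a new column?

You probably don't need a new column. The likeliest cause is a small gap at the recut PEEK connection or a poorly seated guard cartridge. Shoulders on several compounds, including individual standards, indicate a disturbed flow path, which can occur without a leak or pressure change. The second peak is therefore almost certainly SBP too, and gives no reason to doubt your earlier integrations.

Inject the same standard after each step, and stop when the shape recovers:

1. Remake the inlet connection. With the flow off, cut the PEEK square with a tubing cutter, use a fresh fitting, and hold the tubing fully bottomed in the port while tightening. Check that the cartridge is the correct type, correctly oriented and fully seated, and check its connection to the column.

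2. Remove the guard and connect directly to the column. Good peaks identify the cartridge or holder as the cause, so fit another cartridge, and replace the holder if that fails. Wet the new cartridge with methanol to waste, then equilibrate with at least 20 to 30 column volumes of starting eluent, continuing until retention is stable, because tributylamine loads slowly.

3. If the shoulders persist without the guard, replace the inlet tubing, preferably with a factory-cut length of about 0.125 mm internal diameter.

4. If they still persist, try a known good column. Good peaks then implicate a partly blocked frit or inlet void in the original. Backflush it to waste at low flow only if its care instructions allow, and replace it if that fails. If both columns split peaks, check the injector seal and that your sample solvent matches the starting eluent.

Reinject the samples run since Monday once the problem is fixed. Where no extract remains, integrate both parts of the peak together in samples and standards from the same batch, and accept the results only if your QCs pass and neighbouring isomers remain resolved.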